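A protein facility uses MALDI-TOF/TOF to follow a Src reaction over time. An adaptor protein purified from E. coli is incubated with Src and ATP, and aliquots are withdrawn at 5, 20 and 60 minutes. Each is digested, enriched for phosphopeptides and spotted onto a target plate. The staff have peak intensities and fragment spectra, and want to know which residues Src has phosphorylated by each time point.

Write a phosphopeptide's signal at time t as S = g(B + K). Here K is phosphopeptide made by the kinase preparation, B is that from other sources, and g is the run's recovery and response. Bacterially expressed protein can have B above zero, so observing S does not establish K.

Dividing by a standard spiked in before digestion approximately cancels run-to-run changes in g, giving R. Omitting Src sets K to zero. Hence K is proportional to mean R(with Src) − mean R(ATP alone), provided the substrate batch, incubation time, digestion, enrichment and acquisition match.

Weak background crosses the identification threshold only sometimes. With detection probability p, it escapes n independent controls with probability (1 − p)^n. For p = 1/3, that is 67% with one control and 30% with three.

So run at least three separate reactions per condition, sample each at every time, and read peak areas even where no identification was made. Credit Src only where the difference is reproducible and clearly exceeds replicate scatter. Evidence on the size of B is mixed, so estimate it from your own controls.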